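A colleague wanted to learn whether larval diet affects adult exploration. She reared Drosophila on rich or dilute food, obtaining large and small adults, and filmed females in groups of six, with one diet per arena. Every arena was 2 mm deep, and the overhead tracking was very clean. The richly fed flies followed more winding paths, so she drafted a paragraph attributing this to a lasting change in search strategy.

That conclusion could credit diet with an effect of confinement. A low ceiling makes paths less straight even when flies walk easily, and larger flies are probably affected more. She should repeat the comparison at 3 mm, using one average per video, which largely tolerates any extra identity swaps. Since the size explanation is inferred from sex differences, she should also run independent groups from both diets at both heights. For each diet, she can divide the change in mean straightness by the larger standard deviation, examining edge and centre separately. Unequal shifts would implicate the lid.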